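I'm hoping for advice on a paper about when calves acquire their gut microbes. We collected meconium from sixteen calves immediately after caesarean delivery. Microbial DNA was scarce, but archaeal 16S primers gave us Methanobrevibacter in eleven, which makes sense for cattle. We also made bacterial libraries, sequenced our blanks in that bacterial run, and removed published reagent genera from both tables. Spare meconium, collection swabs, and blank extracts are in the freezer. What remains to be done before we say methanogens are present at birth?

Archaeal DNA, including that of methanogens, can turn up in extraction blanks, yet contaminant lists come mainly from bacterial surveys. With so little microbial DNA, an introduced methanogen could pass your filter and look entirely natural in a calf. Your bacteria-specific blank libraries cannot clear it.

1. Gather the blank extracts, any swabs exposed during surgery, any rinse water, and no-template controls. Where a batch lacks a blank, leftover reagents from the same lots offer a partial remedy.

2. Amplify all controls with both primer sets and sequence them regardless of visible product. The archaeal run matters most, because your claim rests on it.

3. Compare each Methanobrevibacter variant with the controls at single-nucleotide resolution, examining counts and prevalence. Use unfiltered tables, since discarding a fraction f of reads multiplies the remaining shares by 1/(1 − f). Sharing with laboratory blanks points toward the laboratory, while sharing only with surgical controls points toward collection.

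4. Investigate overlaps before deleting them. Aerosols and barcode errors can move real sequences into blanks, so look for neighboring or co-sequenced samples rich in the variant. Revisit the deleted genera too, because reads below roughly 97% identity to references may be misclassified.

5. Cross-check with SourceTracker, entering the controls as sources. Its "unknown" fraction can still hold contaminants you never sampled. Extract the spare meconium independently, and seek genomes or cultures if feasible.

6. Let the controls set your wording. Variants recurring in calves and absent from suitable controls probably came from the meconium, although DNA alone does not show living cells. Variants comparably represented in controls are possible contaminants. Without archaeal controls, give their share of filtered reads and state that their origin is unresolved.

Your detection may be real. How often methanogens enter blanks, and from where, is not established, so only your own controls can show what happened in your laboratory.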